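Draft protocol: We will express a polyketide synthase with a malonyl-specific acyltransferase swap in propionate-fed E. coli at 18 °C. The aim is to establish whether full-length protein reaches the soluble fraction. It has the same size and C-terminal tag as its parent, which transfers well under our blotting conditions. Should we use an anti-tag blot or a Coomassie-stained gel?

Comments: Poor transfer of so large a protein is the usual objection to blotting, but the parent answers that.

The culture also receives one precursor while the new domain requires another, and an incomplete diet can hide real capacity. Stretched mouse muscle, possibly for lack of nutrients, shows no clear gain in protein synthesis in simple buffer, though it does in complete medium. Here, scarce malonyl-CoA may well make the product mostly methylated, so judging specificity would require MatC, MatB and fed malonate.

You are measuring only the polypeptide, however, and which extender it loads cannot change its length or tag. Choose the blot, which identifies the band.

1. Grow and induce as drafted.
2. Separate soluble and insoluble fractions.
3. Blot equivalent amounts beside the parent, and look for a soluble band of matching size.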